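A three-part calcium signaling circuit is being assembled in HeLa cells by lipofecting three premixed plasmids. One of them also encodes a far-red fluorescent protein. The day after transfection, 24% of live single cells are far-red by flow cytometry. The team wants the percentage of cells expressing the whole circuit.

Uptake does not guarantee expression, so marked cells comprise complete expressers plus some partial ones. If a share c of expressing cells is complete and a share q of the rest shows the marker, then complete cells make up c / [c + q(1−c)] of marked cells. With c around half and q between 1/3 and 2/3, roughly 14 to 18% of all cells qualify. That c is thinly supported, so measure directly: give each plasmid its own reporter, set thresholds with controls omitting one plasmid each, and count cells above all three.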